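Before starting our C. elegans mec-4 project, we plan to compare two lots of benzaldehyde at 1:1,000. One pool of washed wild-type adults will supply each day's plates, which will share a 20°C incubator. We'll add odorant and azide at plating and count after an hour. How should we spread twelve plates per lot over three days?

Temperature drift is the usual worry, but your shared incubator takes care of it.

I looked harder at the single counting time, since a cutoff suited to quick responders can make slow ones seem incapable. Leaves engineered to make bioplastic, for instance, can appear unproductive if harvested when a fast fluorescent marker peaks. In worms, washing leaves mec-4 mutants clumped for about 15 minutes while wild type sets off, which probably understates their chemotaxis.

That bias needs one group to lag behind the other, however, and both your lots will be judged by the same wild-type pool. Keep your usual timing. Run four plates per lot each day, alternate the lots during setup, and make fresh dilutions daily. Compare lots within each day, treating the three days as your independent replicates.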